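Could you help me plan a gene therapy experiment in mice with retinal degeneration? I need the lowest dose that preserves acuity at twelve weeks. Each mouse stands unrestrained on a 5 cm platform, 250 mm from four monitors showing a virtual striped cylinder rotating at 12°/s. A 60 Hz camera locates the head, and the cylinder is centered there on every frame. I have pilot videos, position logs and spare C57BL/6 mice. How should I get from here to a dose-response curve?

Before testing any dose group, slow down how the cylinder follows the head. Each shift expands the stripes on one side, which can startle a mouse as an approaching object would. It jerks, the cylinder follows, and it jerks again. Even accurate tracking can sustain this loop, and the disruption could lower apparent acuity and distort your choice of dose.

1. Set the center to a moving average of head position: c[t] = (p[t] + ... + p[t−N+1])/N. Fill the buffer with the first valid position. Start at N = 40, about 0.7 seconds on your camera. Avoid dead zones and speed-adaptive filters, since both pass sudden jumps.

2. Keep stripe rotation and the head angles used for scoring out of this filter.

3. Tune on your spare mice. This step matters most, and the pilot videos cannot replace it because recordings do not react. Log head and center positions, look for jerks that follow shifts and trigger further shifts, and lengthen the window until those bouts disappear. The loop has only been described qualitatively, so trust your animals over my starting value.

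4. Check the cost. Spatial frequency changes by up to roughly the head-to-center offset divided by screen distance. For you, 10 mm gives 4%, which vanishes as the mouse settles.

5. Fix the window for all doses. Recheck for agitation if software, frame rate or latency changes.

6. Score the fraction of frames with head velocity within 9°/s of the stimulus. Subtract chance, found by scoring stationary-grating trials against the same velocity trace.

7. Fit a logistic to the falling side of each spatial frequency curve and take its half-maximum as acuity. Healthy C57BL/6 mice should peak near 0.2 cycles/degree, with thresholds near 0.4.

Then plot acuity against dose, including vehicle controls, and select the lowest dose meeting a preservation criterion chosen in advance.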